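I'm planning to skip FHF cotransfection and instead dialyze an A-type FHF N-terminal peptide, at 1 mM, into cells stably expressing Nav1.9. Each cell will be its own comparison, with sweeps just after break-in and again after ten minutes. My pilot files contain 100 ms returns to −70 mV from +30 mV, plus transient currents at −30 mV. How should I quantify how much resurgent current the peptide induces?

The peptide should add a fast hump, cresting roughly 2 ms into the return and fading over the next few tens of milliseconds. Nav1.9 alone produces a slowly climbing, lasting current. If that changes during dialysis, a sweep-wide peak would credit the change to resurgence.

First, record peptide-free cells at matching times, since even your first sweeps may contain some peptide. Overlay normalized traces and bracket the gap between the control tail and the slow climb, starting as early as the tail permits. Use that bracket throughout.

At both time points, take the greatest leak-subtracted inward current inside it and express it as a percentage of the −30 mV transient peak recorded at that time. Compare the increase with that in controls. Avoid zeroing on the sweep's end, which could erase a real hump.

Finally, hold some returns for 1 s at several voltages, and list the surviving current separately. Window current is its likely but unproven source, so see whether it follows activation × availability × driving force under matching conditions.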